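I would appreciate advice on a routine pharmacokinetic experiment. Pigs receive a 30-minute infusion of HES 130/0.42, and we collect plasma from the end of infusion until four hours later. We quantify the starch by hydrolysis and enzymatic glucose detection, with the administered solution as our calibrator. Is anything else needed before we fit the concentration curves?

Yes, measure total glucose in those hydrolysates and calibrators with o-toluidine, and fit the resulting HES concentrations. Enzymes overlook substituted glucose units, whose proportion has done most of its rising before the infusion finishes. Even your first sample therefore differs from the calibrator.

Anticipate readings around 15–30% above the enzymatic ones across the entire window, although this is a rough guide from limited data. Confirm that the assays agree using freshly spiked, ice-cold blank plasma processed immediately. Your first post-infusion sample cannot serve that purpose.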